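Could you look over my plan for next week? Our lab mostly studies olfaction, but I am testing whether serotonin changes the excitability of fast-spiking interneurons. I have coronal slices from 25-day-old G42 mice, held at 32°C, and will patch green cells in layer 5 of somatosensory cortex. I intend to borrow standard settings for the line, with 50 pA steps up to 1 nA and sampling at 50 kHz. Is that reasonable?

Yes, use those settings. Borrowed physiology becomes risky when a line is taken outside the region where it was characterized, especially if labeling turns sparse, because it may then mark another cell type. That happens with G42 in piriform cortex. Your cells are in neocortex, where G42 is an established marker of fast-spiking parvalbumin neurons. Expect low resistance, narrow spikes and little adaptation. Balance the bridge, run your series before, during and after serotonin, and compare rheobase and firing curves within cells. You need no additional mouse line to establish identity.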